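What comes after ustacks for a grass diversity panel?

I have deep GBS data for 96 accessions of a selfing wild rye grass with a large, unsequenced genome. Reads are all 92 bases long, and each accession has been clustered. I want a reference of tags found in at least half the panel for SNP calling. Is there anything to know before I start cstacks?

Yes, cstacks can quietly lose most shared tags, particularly deeply covered ones. Instead, put every consensus into one FASTQ, with dummy high qualities and unique names identifying the accession. Run `ustacks -m 1 -M 1` on it, since one record now means one locus. Keep clusters representing at least 48 accessions. Before aligning, use all-against-all blastn to reduce tags at least 98% identical to one representative, or separated alleles will conceal SNPs. The evidence is narrow and from older versions, so compare the yield against your own cstacks run.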